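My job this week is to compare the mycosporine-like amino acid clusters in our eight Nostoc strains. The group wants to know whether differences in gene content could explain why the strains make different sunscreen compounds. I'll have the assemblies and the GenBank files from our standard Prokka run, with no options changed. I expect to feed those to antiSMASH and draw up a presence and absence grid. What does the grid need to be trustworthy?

Each blank has to mean missing DNA, and those GenBank files can't promise that. Default Prokka throws out coding sequences overlapping a predicted RNA, even a tRNA facing the other way, and antiSMASH won't restore them. I could blame the chemistry on a gene that is still there.

Perhaps none of our clusters is affected, but I can't assume so. I'll run all eight bare assemblies through antiSMASH with `--genefinding-tool prodigal`, pair genes by protein similarity and order, and leave a cell blank only when tblastn agrees.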